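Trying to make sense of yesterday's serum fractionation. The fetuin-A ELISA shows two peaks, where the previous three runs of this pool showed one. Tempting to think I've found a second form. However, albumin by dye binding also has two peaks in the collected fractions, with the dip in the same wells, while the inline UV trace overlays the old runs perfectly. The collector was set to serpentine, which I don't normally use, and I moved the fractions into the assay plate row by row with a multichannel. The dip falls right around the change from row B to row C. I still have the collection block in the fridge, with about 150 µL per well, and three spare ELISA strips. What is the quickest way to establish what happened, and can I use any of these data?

This is almost certainly a fraction order error. Serpentine collection fills row B backwards, so reading row by row can split one peak into two. That explains the matching albumin dip and normal UV trace.

- Confirm the path in the collector log, then reverse rows B, D and so on in your spreadsheet. Both proteins should become single peaks, positioned as in earlier runs.
- For a physical check, repeat the albumin assay on rows B and C in true collection order.
- Only if fetuin-A still shows two peaks, use the spare strips to retest fractions spanning both, with standards.

If reordering resolves it, the data are fully usable, with no evidence of a second form. Keep the original file and record the corrected well map.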